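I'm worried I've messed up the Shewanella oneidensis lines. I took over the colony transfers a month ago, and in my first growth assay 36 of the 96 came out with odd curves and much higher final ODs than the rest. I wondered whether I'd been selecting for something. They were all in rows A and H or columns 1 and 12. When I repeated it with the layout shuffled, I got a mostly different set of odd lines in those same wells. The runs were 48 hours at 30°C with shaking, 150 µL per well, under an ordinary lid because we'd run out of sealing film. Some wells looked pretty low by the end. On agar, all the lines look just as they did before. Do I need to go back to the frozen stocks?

No, you don't need the frozen stocks, and nothing here suggests your transfers are at fault. This is evaporation from the edge of the plate. Those rows and columns make up exactly the 36 outer wells, and your shuffle showed that the effect stays with the position. Over 48 hours, water loss concentrates the medium and changes the meniscus and aeration, distorting the curves.

For the next assay:

1. Fill the outer wells with 200 µL of sterile water or medium and use only the inner 60. Two plates will each hold 48 lines plus 12 wells for ancestor controls and blanks.
2. Use optically clear, gas-permeable film when it arrives, or keep the lid and use a humidity cassette if your reader has one. Stick with one closure throughout, because Shewanella growth is sensitive to oxygen supply.
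3. Run at least three independent replicates, reshuffling positions each time.
4. Stop at 24 hours if the curves have already plateaued.

To check the setup, run the ancestor in all 60 inner wells once. If the outermost of those still drift, fill the spaces between wells with sterile water too, if your plates allow it.

Drop the edge readings from both existing runs, keep the interior data as provisional, and carry on transferring as usual.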